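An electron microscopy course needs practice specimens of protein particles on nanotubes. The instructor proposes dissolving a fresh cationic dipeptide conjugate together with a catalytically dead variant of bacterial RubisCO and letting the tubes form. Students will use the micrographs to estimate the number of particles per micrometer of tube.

**When is this mixing order a poor choice?** It is poor when RubisCO activity matters. Some fresh, unassembled conjugates inhibit the bacterial enzyme, so active preparations call for growing and pelleting the tubes before loading them.

**Is anything at stake here?** No activity can be lost, because this variant has none. It serves only as a particle to count.

**How should the instructor proceed?** She should assemble the tubes with the protein present, stain them on grids, and have students divide particle counts by measured tube length, just as proposed.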